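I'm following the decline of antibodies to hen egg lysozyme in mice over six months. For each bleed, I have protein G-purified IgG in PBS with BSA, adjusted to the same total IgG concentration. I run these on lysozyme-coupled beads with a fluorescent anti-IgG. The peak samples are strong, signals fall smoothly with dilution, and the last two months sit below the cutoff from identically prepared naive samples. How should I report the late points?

Report them as specific IgG not detected at the concentration tested. With unheated whole serum, I would worry that active complement was suppressing weak bead signals, and would try 56°C for 30 minutes. Labs disagree on how much that helps, so anyone using serum should check paired aliquots. Your samples are purified IgG in buffer, however, so functional complement has been removed and heating is unnecessary. Keep your usual cutoff, the mean plus three standard deviations of matched negatives, and give the interval between the last positive and first negative bleeds.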